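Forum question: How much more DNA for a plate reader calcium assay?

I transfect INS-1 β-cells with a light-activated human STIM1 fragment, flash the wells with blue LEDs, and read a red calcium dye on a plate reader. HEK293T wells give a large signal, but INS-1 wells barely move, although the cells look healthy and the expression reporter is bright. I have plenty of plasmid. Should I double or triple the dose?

Best answer: Try less first. This actuator borrows the cell's own Orai channels, and higher expression can give smaller responses, even though nearly all expressing HEK293T cells respond. Well averages would hide that. The evidence comes from one β-cell line, so check yours. Run quarter, half and full doses, keeping total DNA constant, with and without human Orai1 on the same transcript. Image sister wells and plot each cell's (F − F0)/F0, where F0 is its pre-flash signal, against reporter brightness. If responses fall, lower the dose or keep Orai1, which should make them largely independent of expression.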